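Reading quickly, I would take poor bursting of red blood cells to mean a weak isolate of the pig gut bacterium Brachyspira hyodysenteriae. Yet some isolates that lag in dilute cultures equal strong strains in denser ones, for unknown reasons.

Gene-finding programs are similarly easy to misjudge. They learn from known genes with some surrounding DNA attached. The customary long stretch can cost SNAP considerable accuracy while leaving GlimmerHMM unharmed, again without explanation. In both cases, identical treatment handicaps one contestant.

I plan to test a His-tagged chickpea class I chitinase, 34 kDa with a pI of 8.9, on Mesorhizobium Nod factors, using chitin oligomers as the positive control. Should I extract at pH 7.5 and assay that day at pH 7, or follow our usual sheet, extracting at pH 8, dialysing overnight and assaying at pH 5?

The sheet is another uniform setting that may suit some candidates poorly. It corresponds to the culture density or DNA length, and my enzyme could be the underrated isolate. At least one basic chitinase cuts oligomers under the customary conditions, but cleaves Nod factors only with revised handling and a neutral assay. Mine belongs to another class, so this is just a suspicion.

I'll take the first route. Unlike in my reading, no single setting has been identified as decisive, so I need the whole procedure. After extracting at pH 7.5, I'll immediately add one volume of glycerol to the eluate and neutralise it. I'll assay it fresh at pH 7, diluting the imidazole instead of dialysing. If nothing is cleaved, I'll compare pH 5, 6 and 7 on one fresh preparation.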